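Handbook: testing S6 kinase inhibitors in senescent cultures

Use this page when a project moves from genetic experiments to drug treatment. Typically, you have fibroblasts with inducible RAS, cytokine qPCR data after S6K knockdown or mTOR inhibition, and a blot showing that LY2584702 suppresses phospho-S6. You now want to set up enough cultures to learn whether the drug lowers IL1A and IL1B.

None of your cytokine data come from the drug itself. The blot cannot fill that gap, because single-kinase knockdown lowers cytokines with phospho-S6 nearly unchanged, while LY2584702 suppresses phospho-S6 with cytokines only slightly reduced.

1. Assume about a 20% reduction (0.32 cycles), and possibly none, because borrowed effects leave you underpowered. This figure is a planning choice.

2. Pilot with inductions split between vehicle and drug, because pairing removes shared variation and the evidence covers only one compound and model.

3. Prepare 9.5(s/0.32)² + 3 pairs, where s is the standard deviation of paired ΔCt differences. This provides 80% power at two-sided α = 0.025 per gene. If you cannot, use a confidence interval to bound the effect.

4. Run 2 µM LY2584702 beside 25 nM Torin1, refreshing both every two days, and include S6K1/2 knockdown. These controls show whether the transcripts can respond.

5. Verify reduced phospho-S6, retained phospho-4EBP1 and continued arrest, to establish that the inhibitor acted as intended.

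6. Attribute a weak response to the compound alone, because inhibiting S6K does not reproduce removing it.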